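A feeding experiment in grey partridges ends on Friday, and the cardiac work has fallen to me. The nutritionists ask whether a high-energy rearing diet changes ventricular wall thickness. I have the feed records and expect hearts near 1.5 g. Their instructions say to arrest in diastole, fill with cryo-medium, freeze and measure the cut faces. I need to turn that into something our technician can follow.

The word "fill" needs a number beside it. Anyone would naturally keep injecting until the chambers looked full, but the medium is mostly water and expands when frozen. That is probably why even a stroke volume can tear the right free wall.

I will make a lookup table of 0.0875 × M^1.05 mL per ventricle, M being the heart's mass in grams. This is half the estimated stroke volume, or about 0.13 mL for a typical partridge heart of ours. The instruction will be to stop there and remove any extra, because a clear cavity outline is enough.

I cannot assume that a rough rule from other birds suits partridges. Before Friday, we will freeze a few spare hearts exactly as planned and examine the cuts for splits and escaped medium. Tearing calls for a smaller fraction, while collapse calls for a leak check before any increase.

Both diets must get the same final fraction, or unequal stretching could pass for a dietary effect. Torn hearts will stay out of the comparison.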